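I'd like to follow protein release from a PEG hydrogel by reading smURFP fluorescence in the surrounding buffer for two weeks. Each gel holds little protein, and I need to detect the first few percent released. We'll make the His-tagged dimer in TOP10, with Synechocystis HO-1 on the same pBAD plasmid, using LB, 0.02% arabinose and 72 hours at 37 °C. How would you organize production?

Most people induce for maximum yield and leave the chromophore to HO-1, yet that can leave some 80% of chains without biliverdin, invisible in your early samples. With 0.002% arabinose, the empty share can drop to about 10%.

Support for those numbers is limited, so make a small prep at each dose. Compare A642/A280 for loading, and see how much yield you give up.

Should you need almost complete occupancy, shake 40 µM of the gently induced protein with 400 µM biliverdin in PBS plus 10% fetal bovine serum for 24 hours at 37 °C. Repurify on nickel before casting gels.

Why would more inducer give worse loading? The cause hasn't been pinned down. Cells may make protein faster than they make biliverdin, or the protein itself may attach it badly, perhaps because the attachment cysteine oxidizes. Less inducer helps whichever is true.

Switch to 0.002% if it gives a higher ratio and enough protein for your gels, and skip the incubation unless you need nearly every chain visible.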